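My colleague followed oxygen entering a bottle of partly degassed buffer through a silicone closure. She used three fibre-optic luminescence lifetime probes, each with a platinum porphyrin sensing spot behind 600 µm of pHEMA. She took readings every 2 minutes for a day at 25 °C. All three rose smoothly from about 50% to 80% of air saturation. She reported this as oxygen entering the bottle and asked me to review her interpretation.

Most people would plot the calibrated readings and accept the rise as oxygen, and that is the right approach here.

The thick coating and frequent readings do recall a problem with amperometric sensors. When a platinum electrode under pHEMA is repeatedly pulsed to reduce oxygen, its current can grow by more than half in a day at this spacing. With such an electrode, one limits the total number of pulses, since allowing oxygen to diffuse back is not enough.

Her probes, however, measure luminescence lifetime. Their platinum is part of a dye, and there is no electrode applying a potential or reducing oxygen beneath the gel. The cause of that current gain is absent, so she has no reason to subtract it or repeat the run with hourly readings.

She should report the increase of about 30 percentage points, the spread among probes, and the routine calibration checks before and after use. The coating will smooth changes lasting only minutes, but that matters little for a day-long trend. I would accept her interpretation.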